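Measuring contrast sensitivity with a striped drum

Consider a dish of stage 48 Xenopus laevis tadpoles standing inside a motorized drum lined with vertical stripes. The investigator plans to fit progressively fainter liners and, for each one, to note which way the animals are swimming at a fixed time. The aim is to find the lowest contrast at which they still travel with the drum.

Most people would begin by feeding the tadpoles generously to see them through the session. Yet satiated tadpoles at this stage often swim too little in pattern-following tests for their heading to be recorded, an observation drawn from laboratory practice instead of controlled work. In a contrast series, such inactivity is easily mistaken for the limit of vision.

Begin instead with 24 hours without food. This serves for animals reared at 16 °C and shown rotating triangles, but a drum is a different stimulus and needs confirming. Using the boldest stripes, run several dishes each of fasted and newly fed clutchmates, in clean medium at the same time of day. Count the swimmers first, and then the followers among them.

The fast belongs to pattern following alone, and animals in color-avoidance training are fed before and throughout. Once fasted tadpoles prove healthy and active in the drum, use that schedule at every contrast, average both directions of rotation, and place the threshold where following drops to the level of blind controls.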